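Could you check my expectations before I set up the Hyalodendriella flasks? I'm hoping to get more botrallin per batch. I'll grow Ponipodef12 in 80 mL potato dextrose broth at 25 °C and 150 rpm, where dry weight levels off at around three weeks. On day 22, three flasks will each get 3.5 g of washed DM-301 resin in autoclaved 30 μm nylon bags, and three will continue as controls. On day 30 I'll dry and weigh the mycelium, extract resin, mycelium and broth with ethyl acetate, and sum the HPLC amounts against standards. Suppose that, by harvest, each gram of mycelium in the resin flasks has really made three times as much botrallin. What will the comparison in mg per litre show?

Botrallin per litre equals the amount made per gram of mycelium multiplied by the grams of mycelium per litre, provided the product is recovered equally well. A threefold gain per gram therefore carries through unless the resin changes biomass or recovery.

The first concern is that 3.5 g of resin in 80 mL is a substantial load and could adsorb nutrients, while the bags could disturb mixing. Added at inoculation, it might restrict growth enough to offset the gain. Here it arrives on day 22, after dry weight has levelled off, so both groups have already built essentially the same biomass. Cancelling the gain would require the resin flasks to end with only a third as much mycelium, which is implausible over eight days with washed, bagged resin. Even a 10–20% deficit would leave a 2.4- to 2.7-fold advantage, and the harvest weights will reveal any such difference.

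The second concern is that much of the product will move onto the resin. Measuring broth alone would mislead, but summing resin, mycelium and broth accounts for that redistribution. Ethyl acetate is a suitable solvent for a moderately polar aromatic compound such as botrallin, and repeated extraction should leave only a modest fraction behind. The 30 μm mesh retains the beads and keeps most mycelium out, so neither fraction should seriously contaminate the other. Botrallin made before day 22 does not dilute the comparison, because the supposed threefold difference already refers to the total made by harvest.

The resin flasks should show about three times the botrallin in mg per litre, with much of it in the resin fraction. Each flask's summed mass should be divided by the same starting volume of 0.080 L, so the result also represents roughly three times as much botrallin per batch.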